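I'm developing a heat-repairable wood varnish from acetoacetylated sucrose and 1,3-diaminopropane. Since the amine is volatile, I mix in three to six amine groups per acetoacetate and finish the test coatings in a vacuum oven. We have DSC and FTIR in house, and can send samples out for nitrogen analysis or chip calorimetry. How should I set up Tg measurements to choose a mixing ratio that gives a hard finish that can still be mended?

Center your trials on 1.0–1.2 amines per acetoacetate, well below your current range. Baking off the surplus works only if singly attached diamines go on to form bridges. Yours can apparently fold back onto its own enamine instead, giving a cyclic aminal that stays through the bake and wastes a crosslinking site. Expect Tg to crest near stoichiometry and then sink, even in a thin varnish.

Start by screening your hardeners. A spacer of n atoms makes a ring of n + 3, so yours makes a favorable six-membered one. Other 1,3-diamines and 1,2-diamines deserve caution too. A long spacer is preferable if dosing will be imprecise.

Next, coat panels at 0.8, 1.0, 1.2, 1.5, 2.0 and 2.5, plus one at your current upper ratio. Make a matching set with a long ether diamine, whose Tg should level off after thorough stripping.

Take FTIR spectra on both sides of the vacuum bake. Curing should replace the 1739 and 1714 cm⁻¹ bands with ones near 1649 and 1597 cm⁻¹. If 1739 comes back alongside a band near 1238 cm⁻¹, suspect aminal. Leftover acetoacetate would show 1714 as well.

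Measure Tg and the breadth of the transition, since a broad one means softening starts well below the midpoint. Then swell detached pieces in solvent to compare crosslinking. Nitrogen analysis may look ideal even where bridges are missing.

For repairability, request chip calorimetry with cooling at 0.005–0.1 K/s and heating at 50–1000 K/s. A second endotherm above Tg suggests that bond exchange survives, and it may vanish at large excess. Plot ln(β/T²) against 1/T for each event, with β the heating rate and T in kelvin. Multiplying the slope by −R gives the activation energy.

The mechanism has only indirect support, from a different polyol, so let your sucrose panels determine the final ratio.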